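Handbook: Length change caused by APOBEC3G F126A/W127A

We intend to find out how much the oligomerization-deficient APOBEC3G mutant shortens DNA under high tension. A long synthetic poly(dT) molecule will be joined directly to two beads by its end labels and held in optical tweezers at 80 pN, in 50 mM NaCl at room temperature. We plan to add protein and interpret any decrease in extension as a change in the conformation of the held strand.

That interpretation is sound. It becomes unsafe when the substrate is made by force-melting a duplex, because the complement stays on the tether. At this force and salt, both wild-type APOBEC3G and this mutant then give a large shortening, about ten times what wild type gives on a lone strand. The poly(dT) tether never had a complement, so there is nothing to digest and no correction to make.

1. Calibrate the trap and catch a single tether. The result depends on knowing the force carried by one molecule.
2. Record a protein-free stretching curve in the measurement buffer. Synthetic polymers can vary in length, so each tether needs its own reference.
3. Clamp at 80 pN and collect a baseline for about as long as you expect binding to take. This shows whether drift is small enough to resolve a slight change.
4. Flow in near-saturating protein, starting at 50 nM, in identical buffer. Single-strand elasticity depends on salt, so a buffer mismatch could change the length by itself.
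5. Let the extension settle, and read it under the same flow conditions as the baseline. This keeps incomplete binding and bead drag out of the amplitude.
6. Calculate the fractional shortening as (bare extension − bound extension)/bare extension. Normalizing lets you pool tethers of different lengths. If the nucleotide count is known, also give the change in nanometers per nucleotide.
7. Use a new tether for each repeat, since residual protein would shift the next baseline.
8. Record the force, buffer and sequence with the mean, because the amplitude applies to those conditions.

Report the result as planned, as the mutant's shortening of a single poly(dT) strand at 80 pN.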